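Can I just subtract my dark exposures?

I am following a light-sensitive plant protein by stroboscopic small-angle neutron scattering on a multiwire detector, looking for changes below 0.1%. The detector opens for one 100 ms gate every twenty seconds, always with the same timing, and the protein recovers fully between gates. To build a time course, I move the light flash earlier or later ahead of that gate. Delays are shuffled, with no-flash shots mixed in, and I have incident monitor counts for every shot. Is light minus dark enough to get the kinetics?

Yes, that is the right analysis for your acquisition.

The case needing more care is one in which successive time points occupy successive frames of a repeating detector sequence. A wire detector can respond slightly differently in each frame, by several parts in 10,000. The pattern then masquerades as kinetics, especially at low Q along wires struck by stray direct beam. People in that position need to run a blank through the same sequence and subtract its time-dependent part.

What settles your case is that you move the flash and keep a single fixed gate. Every delay, including the dark reference, is measured at the same point in the detector's routine. Any sensitivity tied to that routine is a common factor, so it cannot generate a dependence on delay. Shuffling also protects you against slow drift.

Sum the shots for each delay, divide by their summed monitor counts, and average radially. Then calculate ΔI(Q,t) = I(Q,t) − I(Q,dark) and fit it, allowing for the 100 ms gate width and the shared error from the dark curve.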